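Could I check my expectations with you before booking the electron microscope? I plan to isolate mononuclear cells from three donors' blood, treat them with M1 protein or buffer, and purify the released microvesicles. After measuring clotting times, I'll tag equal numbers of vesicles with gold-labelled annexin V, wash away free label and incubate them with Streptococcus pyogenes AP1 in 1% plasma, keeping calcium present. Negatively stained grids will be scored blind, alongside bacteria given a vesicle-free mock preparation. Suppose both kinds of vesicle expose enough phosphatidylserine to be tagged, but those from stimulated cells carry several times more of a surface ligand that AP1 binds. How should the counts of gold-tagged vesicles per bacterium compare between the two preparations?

If these counts misled you despite a clean mock, the likeliest culprit would be tagging, because you only score vesicles that carry gold. Stimulated vesicles might expose more phosphatidylserine and be easier to spot. To create a severalfold difference, though, most control vesicles would have to go undetected, and you are supposing that both kinds label adequately. Calcium keeps the annexin attached, so this should matter little if you count each tagged vesicle once, however much gold it carries.

The mock also cannot reveal competition from plasma. AP1 binds fibrinogen and IgG, and even 1% plasma supplies roughly 30 and 100 µg/ml of these, enough to occupy many bacterial sites. To erase the difference, they would have to reduce specific attachment nearly to background. That seems unlikely as a default, since both preparations meet the same competitors, and a vesicle with more ligand is better able to hold on through multiple contacts. Bound plasma proteins can also provide bridges.

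Vesicles from platelets or red cells might compete in whole blood, and your isolation removes most of them. That limits how far you can extrapolate to blood, but it does not bias the comparison between two preparations made in the same way.

You should therefore expect more gold-tagged vesicles per bacterium with the M1-stimulated preparation, fewer with the buffer preparation and essentially none with the mock. Because input numbers are equal, the difference would reflect a greater tendency of each vesicle to attach. It may well be severalfold, although it need not match the ligand ratio, since multivalent binding can amplify it and saturation of the bacterial surface can compress it. I would go ahead and book the microscope.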